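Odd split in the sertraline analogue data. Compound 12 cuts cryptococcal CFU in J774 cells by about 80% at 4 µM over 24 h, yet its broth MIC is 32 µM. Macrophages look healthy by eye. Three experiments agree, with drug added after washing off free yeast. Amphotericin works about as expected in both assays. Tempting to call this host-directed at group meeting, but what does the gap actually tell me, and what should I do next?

The gap shows that compound 12 works better in the macrophage assay, but it doesn't yet show a host target. My best bet is lysosomal trapping. Sertraline is a lipophilic weak base, so an analogue could accumulate in phagolysosomes well above the 4 µM you added.

I'd check these in order:

- Compare like endpoints and conditions. An 80% CFU reduction at 24 hours is different from an MIC, so count CFU at 4 µM in the same medium and CO2 without macrophages. Similar inhibition would explain the gap. If you see it, repeat the broth MIC in air and 5% CO2 at the same temperature. CO2 can sensitise C. neoformans to some drugs that disturb membrane lipids, though that may not extend to sertraline analogues.
- Rule out lost macrophages. Modest detachment or yeast expulsion can lower counts despite healthy morphology, so count nuclei, measure LDH and plate supernatants and washes as well as lysates. Include a time-zero count to separate killing from stasis.
- Test accumulation. Measure cell-associated drug by LC-MS, with and without bafilomycin A1. Losing both uptake and activity supports trapping, although you need a bafilomycin-only control because it affects fungal growth too.
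- Test phagosome-like conditions. A lower MIC in nutrient-poor medium at pH 5 would suggest greater fungal sensitivity there.

Host involvement becomes convincing if disrupting a host pathway removes the effect without changing drug uptake. Pretreatment and washout alone won't settle it, because trapped drug persists.

At group meeting, I'd call it "reproducible intracellular activity at one eighth of the broth MIC, mechanism unresolved."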